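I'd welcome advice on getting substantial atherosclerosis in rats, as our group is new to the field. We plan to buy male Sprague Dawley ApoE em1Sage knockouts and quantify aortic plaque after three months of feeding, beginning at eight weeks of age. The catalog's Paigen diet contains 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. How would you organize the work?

Most people would put the entire shipment on that feed and wait for plaque. In young males of your line, though, it brings sudden death in around two weeks, and you could lose them all. Not every lab gets the same outcome, so find out what happens in yours.

Normal chow would avoid these deaths, but its mild aortic root lesions won't meet your aim. As you have no survival records, begin with three or four knockouts on your chosen feed and matched animals on chow. Continue for four weeks or longer, with approved humane endpoints and morning and evening checks of breathing and activity. Don't expect a warning before a death.

Should one die or show distress, remove the feed, euthanize any at endpoints and arrange prompt necropsies. The next candidates are a 15% fat Paigen diet or a Western diet free of cholic acid, each needing its own pilot.

Once a recipe leaves every pilot animal healthy, buy the main cohort, include chow-fed knockouts and monitor throughout.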